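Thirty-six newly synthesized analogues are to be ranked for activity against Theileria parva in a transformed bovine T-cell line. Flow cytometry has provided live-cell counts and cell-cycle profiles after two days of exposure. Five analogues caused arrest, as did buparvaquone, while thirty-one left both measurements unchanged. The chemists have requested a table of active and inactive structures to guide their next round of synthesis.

Scope. No analogue will be labeled inactive without a parasite count. Normal cycling can persist for days alongside parasite depletion comparable to buparvaquone's, and arrest may reflect host toxicity. Ranking on cytometry could therefore misdirect synthesis in both directions.

Measurements. All thirty-six will be tested at 10 µM for 48 hours against vehicle and buparvaquone at 50 ng/mL. Three independent experiments will supply host counts and parasite nuclei per cell, using DAPI and H3K18me1 staining of at least 50 cells per condition.

Decision rule. Analogues will be ranked by 1 − (mean nuclei per treated cell / mean nuclei per vehicle cell). Values more than three control standard deviations above zero will qualify as active. Host counts will occupy a separate column, distinguishing host-sparing actives from those requiring an uninfected-cell toxicity assay.

Confirmation. Because precedent for host-sparing activity is slim, actives will be retested at reduced concentrations and in an independent infected line, with surface staining to verify smaller schizonts. Conclusions will cover only short-term load reduction in culture.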